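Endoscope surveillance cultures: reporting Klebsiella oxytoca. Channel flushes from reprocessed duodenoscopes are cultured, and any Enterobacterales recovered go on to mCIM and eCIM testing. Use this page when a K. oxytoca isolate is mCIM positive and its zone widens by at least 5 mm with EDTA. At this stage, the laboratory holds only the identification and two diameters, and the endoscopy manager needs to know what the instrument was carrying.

1. Keep the instrument quarantined and issue the zones with the enzyme unconfirmed. K. oxytoca has a chromosomal class A β-lactamase, and the assay's very large inoculum can make slight hydrolysis look substantial. EDTA may widen the zone merely by helping to suppress the cells. Support for this comes from sparse evidence in another species, so the checks below are needed.
2. Request carbapenemase PCR and MICs for carbapenems and ceftazidime-avibactam. If the isolate is carbapenem resistant and has a metallo-β-lactamase (MBL) gene, report an MBL, because the findings agree.
3. Otherwise, continue even if every result looks reassuring. Some MBL producers escape PCR, have low carbapenem MICs and remain susceptible to ceftazidime-avibactam.
4. Compare imipenem with imipenem-relebactam disks in a fresh mCIM. Relebactam does not inhibit MBLs, so a restored zone favours a serine enzyme. Read against known serine and MBL strains, as no threshold has been validated.
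5. Refer unresolved isolates for sequencing, which finds genes the panel omits. Withdraw the carbapenemase alert only when inhibitor testing or sequencing supports doing so.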